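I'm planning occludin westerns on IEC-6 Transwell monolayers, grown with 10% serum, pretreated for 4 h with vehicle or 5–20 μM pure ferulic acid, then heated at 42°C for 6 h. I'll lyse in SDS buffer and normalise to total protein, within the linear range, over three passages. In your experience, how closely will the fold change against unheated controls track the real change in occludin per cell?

My first expectation is that it should track well. SDS extracts both junctional and internalised occludin, you're working in the linear range, and total protein is a reasonable stand-in for cell number over six hours. Heat shock proteins will rise, but they should add little to the whole lane.

What could undo that? If ferulic acid were itself toxic, you might be comparing damaged or depleted monolayers with healthy ones. But it's a mild compound, and cytotoxicity generally takes hundreds of micromolar or more, often over a day or longer. You're using at most 20 μM for about ten hours, with serum binding some of it. Even if a few cells detached, they would take both their occludin and their total protein with them, so normalisation would largely cancel the loss.

So the straightforward reading holds. Your fold change should follow average occludin per cell within ordinary western scatter, roughly 20%. Across three passages, a halving should be clear, while a 10% shift probably won't be.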